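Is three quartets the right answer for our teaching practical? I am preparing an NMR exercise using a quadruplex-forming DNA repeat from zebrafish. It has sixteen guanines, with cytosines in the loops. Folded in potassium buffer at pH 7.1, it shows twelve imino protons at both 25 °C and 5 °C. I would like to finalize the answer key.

It could still be four. A stacked loop C•C pair undergoing protonation exchange can conceal a quartet's four iminos near pH 7, even in the cold. Without reannealing, step your folded DNA through several pH values between 4.5 and 9.4, with at least two below 6. In the fullest spectrum, quartets equal one conformer's Hoogsteen imino integral divided by four single-proton integrals. Support for this effect is limited, so test it before changing the key. The result transfers to pH 7.1 only if the other peaks and aromatic conformer ratios show that the fold survived.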